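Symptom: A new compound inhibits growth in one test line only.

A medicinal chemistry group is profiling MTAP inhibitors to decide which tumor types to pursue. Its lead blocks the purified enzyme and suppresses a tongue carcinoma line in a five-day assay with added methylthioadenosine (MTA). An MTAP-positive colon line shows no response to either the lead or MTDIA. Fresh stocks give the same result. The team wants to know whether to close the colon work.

Closing the work now could discard a line that is sensitive at nanomolar doses. Growth inhibition can take around 12 days to emerge, possibly because some cells initially raise their MTAP levels. Fresh stocks and a responsive control leave the duration untested.

Remedy: Lengthen treatment to 12 days or more.

1. Titrate both inhibitors widely from roughly 1 nM in 0, 10 and 20 µM MTA. Give each MTA level its own vehicle control. Without the supplement, even sensitive cells may appear inert.
2. Feed with fresh medium, inhibitor and MTA every 48 hours.
3. Count viable cells every fourth day, expanding the cultures to prevent crowding.
4. Calculate the ratio of treated to matched control counts, allowing for cells removed. Read the IC50 at 0.5, and quote the day and MTA level beside it.
5. Repeat erratic readings, and prolong the run while the IC50 keeps declining. Evidence for the timing is limited to a few prostate lines, so check it in the colon cells.

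Classify the line as nonresponsive only if no effect appears over the whole run.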